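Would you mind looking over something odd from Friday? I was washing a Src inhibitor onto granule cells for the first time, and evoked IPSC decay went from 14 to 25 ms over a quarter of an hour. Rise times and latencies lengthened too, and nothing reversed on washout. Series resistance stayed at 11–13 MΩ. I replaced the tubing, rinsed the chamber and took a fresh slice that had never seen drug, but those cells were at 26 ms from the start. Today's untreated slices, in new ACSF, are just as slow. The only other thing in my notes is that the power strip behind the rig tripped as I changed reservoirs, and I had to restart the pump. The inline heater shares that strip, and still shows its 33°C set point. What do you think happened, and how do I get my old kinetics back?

Your bath is almost certainly at room temperature. The heater probably restarted with its output off after the trip, and the display shows only the target. Cooling by about 10°C can nearly double IPSC decay and lengthen rise times and latencies, and it explains why untreated slices are still slow.

Put an independent probe where the slice sits, with perfusion running normally. If it reads in the low twenties, re-enable the heater output and check the control mode and thermistor connection. If it still won't heat, check the fuse and try a spare heater. Look for spilled ACSF with the power disconnected first, since the strip tripped during a reservoir change. If it heats but falls short, check that the pump restarted at its usual rate.

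Once the bath measures 32 to 33°C, decay should return to about 14 ms. Warming while holding one cell will confirm this. If it stays slow at a verified temperature, try fresh internal and check whether the amplifier's filter settings reset.

Flag everything recorded since the trip and repeat the Src experiment, because Friday's run can't separate drug from cooling. From now on, record bath temperature on a spare channel, and turn the heater off whenever flow stops.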